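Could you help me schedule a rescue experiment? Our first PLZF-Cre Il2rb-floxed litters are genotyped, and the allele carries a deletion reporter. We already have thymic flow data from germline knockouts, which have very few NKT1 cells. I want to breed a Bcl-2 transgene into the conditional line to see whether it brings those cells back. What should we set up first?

Hold the transgene cross, because there will probably be no deficit to rescue. PLZF-Cre removes Il2rb gradually and incompletely, and deleted cells keep some CD122. I expect normal iNKT numbers, stages and subsets. Bcl-2 should drop, but that need not kill these cells, perhaps because they depend on Bcl-xL. You could easily mistake normal counts in transgenic animals for rescue.

The evidence covers just one floxed allele, so check your existing litters first.

1. Count iNKT cells against Cre-negative littermates, and score the reporter at stages 0 to 3. Increasing positivity suggests tolerated deletion, while decreasing positivity suggests escapees have an advantage.
2. Most importantly, determine how much CD122 remains at each stage, using intensities: (deleted − background) / (stage-matched control − background).
3. Compare IL-15-induced STAT5 phosphorylation in deleted and undeleted cells from each mouse.

Proceed only if protein disappears in time and cells are actually missing. Otherwise, attempt rescue in germline knockouts at four to six weeks, limiting autoimmune confounding, or validate CD4-Cre, remembering that it also affects regulatory T cells.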